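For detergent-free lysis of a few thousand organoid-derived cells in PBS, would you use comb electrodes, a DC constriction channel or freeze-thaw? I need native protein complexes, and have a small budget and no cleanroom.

I would use freeze-thaw. It costs almost nothing and keeps a tiny sample in one tube. Comb electrodes need fabrication and can heat PBS, while a DC constriction adds electrolysis and pH shifts, and both lose protein to channels and tubing.

Remove any Matrigel with cold PBS washes first, since its proteins can swamp yours. Resuspend the cells in 10 to 20 µL of PBS with EDTA-free protease inhibitors in a low-binding tube. Freeze in liquid nitrogen or dry ice and ethanol, thaw in cool water just until melted, and repeat for three cycles. Spin at about 16,000 g for 10 minutes at 4 °C and use the supernatant that day. Expect roughly a microgram of protein or less.

Sodium phosphate buffer acidifies as it freezes, which can dissociate complexes. If you can, make the last wash and resuspension in 20 mM HEPES, pH 7.4, with 150 mM KCl, adding 5% glycerol for freezing. Practise on spare cells, checking lysis with trypan blue and a known complex by native gel and western blot.

If your complex dislikes freezing, swell the cells in hypotonic buffer on ice for 15 minutes, shear by repeated pipetting, and restore the salt. Keep the pellet either way, because membrane and chromatin-bound complexes will mostly stay there. Chips only become worthwhile for single cells or subsecond timing.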